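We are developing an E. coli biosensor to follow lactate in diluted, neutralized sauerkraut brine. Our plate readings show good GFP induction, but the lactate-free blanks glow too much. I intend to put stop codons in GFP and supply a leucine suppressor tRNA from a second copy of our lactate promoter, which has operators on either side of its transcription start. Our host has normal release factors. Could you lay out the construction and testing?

Give the suppressor a hammerhead ribozyme that cuts directly before its first nucleotide. Your downstream operator will become part of the RNA, and that extension can leave the tRNA useless. If you depend on RNase P to clear it, the sensor may stay dark even in lactate-rich brine.

1. Preserve both operator positions so that repression survives.
2. Put the hammerhead after the transcribed operator. It tolerates RNA upstream of itself.
3. Design its 5′ arm to complement the first several bases of the mature tRNA, and join the two seamlessly. Any intervening bases would stay on the tRNA after cleavage.
4. Add a 3′ trailer the host can process, followed by a terminator.
5. Assay a stop-containing GFP using cassettes with and without the ribozyme, each with and without lactate. A constitutive suppressor shows whether the reporter can light up, while a catalytically dead ribozyme shows whether rescue depends on cleavage. Support comes from a single promoter and tRNA pairing, the processing failure is unexplained, and a native leader has not been tried as a remedy.
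6. Keep GFP under lactate control too, since regulating only the tRNA can make a feeble switch.
7. Substitute stops for leucine codons. In your host, expect one to three ambers to lower leak severalfold at the cost of roughly half the signal. Ten should be far tighter but sacrifice about nine tenths. One opal with its matching suppressor may lower leak a few dozenfold and leave about a third.
8. Measure fluorescence per optical density beside stop-free GFP. Calculate leak reduction as uninduced control divided by uninduced variant, and retention as induced variant divided by induced control.
9. Adopt the smallest stop count that makes your blanks acceptable. When they match cells lacking GFP, you will need a more sensitive assay to see further improvement.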